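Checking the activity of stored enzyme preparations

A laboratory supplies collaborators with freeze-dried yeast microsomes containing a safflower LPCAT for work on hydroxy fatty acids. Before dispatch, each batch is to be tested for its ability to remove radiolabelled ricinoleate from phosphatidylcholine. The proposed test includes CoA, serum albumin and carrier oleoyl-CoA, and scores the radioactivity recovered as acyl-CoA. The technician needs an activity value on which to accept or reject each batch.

This test would reject good batches. Thioesterases in the microsomes cleave ricinoleoyl-CoA approximately fivefold faster than oleoyl-CoA, and albumin preserves only the latter. Carrier does not stop the loss, so the product is almost wholly free ricinoleic acid. Separate and count this acid from the chloroform phase, add the aqueous and protein-bound acyl-CoA, subtract the vector-only blank and divide by specific radioactivity. Accept that value as transfer only if a duplicate containing the CoA scavenger dithionitrobenzoic acid, in excess over free thiols, yields mere traces. Release that continues without available CoA indicates phospholipase activity.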